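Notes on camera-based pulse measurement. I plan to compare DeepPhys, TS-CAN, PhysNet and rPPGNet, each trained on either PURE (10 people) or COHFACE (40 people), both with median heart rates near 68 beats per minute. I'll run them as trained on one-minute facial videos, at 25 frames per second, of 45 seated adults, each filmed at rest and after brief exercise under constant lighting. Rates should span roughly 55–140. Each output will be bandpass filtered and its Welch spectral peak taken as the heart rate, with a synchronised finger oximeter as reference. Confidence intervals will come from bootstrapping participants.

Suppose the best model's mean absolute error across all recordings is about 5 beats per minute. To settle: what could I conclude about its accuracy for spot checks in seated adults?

A pooled mean absolute error describes an individual spot check only if error is reasonably uniform across the recordings. The main threat to that assumption is the training, which teaches a network what a pulse usually looks like as well as where to find it. With training rates centred near 68, these models, particularly those that learn temporal patterns, can suppress a fast pulse or favour a slower rhythm. Rates of 110–140 are poorly represented, and a wrong spectral peak can miss by tens of beats per minute.

Few such failures are needed to matter. As an illustration, an error of 2 in 85 percent of recordings and 22 in the fastest 15 percent averages exactly 5. Concentration of this kind is likely here, and bootstrapping participants would not reveal it.

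The processing can add to the problem. PURE was filmed at 30 frames per second and COHFACE at 20, so without resampling, a pulse of 140 looks like 168 to a PURE-trained network and 112 to a COHFACE-trained one. The bandpass filter also attenuates signals near its edge, so a cutoff of 150 would weaken the fastest pulses further.

Exercise does more than raise the rate, since it adds sweat, breathing movement and a pulse that falls during the minute. Averaging the oximeter over the same window handles much of that drift, but movement gives a weakened pulse a slower competitor.

The supportable conclusion is only that error averaged about 5 for this particular mixture of recordings. Most likely, the model does better than that at rest and considerably worse at high rates, mainly by underestimating, so it could miss the tachycardia a spot check should detect. Signed error should be plotted against reference rate, with bias, absolute error and large misses reported below 80, at 80–100 and above 100. Accuracy should be claimed only for the bands that hold up.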